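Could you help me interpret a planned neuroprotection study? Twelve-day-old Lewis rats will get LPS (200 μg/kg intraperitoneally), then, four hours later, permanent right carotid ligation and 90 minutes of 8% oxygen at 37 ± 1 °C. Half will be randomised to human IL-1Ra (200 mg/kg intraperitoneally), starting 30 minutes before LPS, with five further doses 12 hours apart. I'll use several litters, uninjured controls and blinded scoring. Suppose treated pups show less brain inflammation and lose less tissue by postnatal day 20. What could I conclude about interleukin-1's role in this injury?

It helps to follow the IL-1Ra from the syringe. It passes from peritoneum to blood, and the kidneys clear much of it within hours, but your large dose should still cover the LPS response and the hypoxia. Most stays outside the brain, while a small fraction enters, probably more once the barrier is injured. In both places it blocks IL-1α and IL-1β at the same receptor. Less inflammation and tissue loss could therefore reflect weaker systemic priming, blockade within the brain, or both.

Could it instead protect by cooling the pups? A sustained difference of a degree or two could matter. However, IL-1Ra mainly blunts fever and has little effect on normal temperature. Pups this young depend heavily on their surroundings for warmth, and both groups share a heated chamber during hypoxia and a nest afterwards. A large enough gap is unlikely, and rectal readings during recovery would check it.

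You could reasonably conclude that IL-1 receptor signalling contributes to the inflammation and tissue loss after combined LPS and hypoxia-ischaemia, and that blocking it preserves tissue to day 20. The result would not identify which IL-1 form matters or where it acts. Because dosing starts before LPS, it also would not show that treatment begun after injury works.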